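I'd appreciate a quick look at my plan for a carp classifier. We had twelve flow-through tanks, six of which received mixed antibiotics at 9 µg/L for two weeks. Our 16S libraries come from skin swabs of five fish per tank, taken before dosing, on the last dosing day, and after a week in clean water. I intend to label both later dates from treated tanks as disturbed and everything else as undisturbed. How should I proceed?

Go ahead with those labels. Carrying a disturbed label into washout causes trouble when the sequenced material is tank water, whose community can look like controls again within a week. Your libraries come from skin, where changes can outlast dosing by a couple of weeks. Both of your positive dates fall in the period when an altered community is expected, so there is no reason to reclassify or discard the last one.

Bring the libraries to equal read depth and split the data by tank, keeping all fish and dates from each tank together. Fish that share a tank are not independent replicates. Fit your classifier while holding out one treated and one control tank at a time, and do any feature selection within the training folds.

For the usual community summary, average the profiles within each tank and date, calculate Bray–Curtis dissimilarities, and run PERMANOVA against same-day controls. Report R² with p, and give held-out sensitivity and specificity by date. Describe the finished model as a test for skin samples.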